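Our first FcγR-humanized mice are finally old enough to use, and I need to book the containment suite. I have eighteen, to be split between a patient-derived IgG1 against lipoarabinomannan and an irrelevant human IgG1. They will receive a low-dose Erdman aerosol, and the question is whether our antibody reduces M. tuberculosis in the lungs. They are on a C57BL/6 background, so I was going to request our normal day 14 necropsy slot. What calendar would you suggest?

Book injections for days −1 and 10, starting with 50 μg intraperitoneally each time, and book necropsy for day 21. The C57BL/6 background does not make your normal date transferable. Untreated humanized mice may have lower lung counts at two weeks and only approach wild-type levels by about four, so an early necropsy could hide protection. The second injection covers the longer wait, and you should finish before anti-human IgG rises at four to five weeks. Day 21 is not a proven optimum, so confirm that your controls leave room for a measurable drop.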